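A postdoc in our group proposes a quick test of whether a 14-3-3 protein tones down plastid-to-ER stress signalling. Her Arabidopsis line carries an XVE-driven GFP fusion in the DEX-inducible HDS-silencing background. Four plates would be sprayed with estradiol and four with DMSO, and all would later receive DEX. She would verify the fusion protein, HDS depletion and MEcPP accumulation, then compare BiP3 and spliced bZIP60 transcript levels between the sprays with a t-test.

The proposal needs eight more plates, sown with the parental silencing line. As it stands, it can be expected to show lower markers whether or not the 14-3-3 protein does anything. Estradiol pretreatment blunts the induction of both transcripts even in the parent, which lacks XVE and the fusion. All three of her verifications would pass, because the fusion is still induced, HDS is still depleted and MEcPP still accumulates.

I recommend the following revision.

1. Grow both lines in one run, with four plates each for parent plus DMSO, parent plus estradiol, fusion line plus DMSO, and fusion line plus estradiol. Number these groups 1 to 4, and count each plate as a biological replicate. Plates without DEX are needed only if she also wants to demonstrate marker induction.

2. Spray 30 μM estradiol or matched DMSO at nine days after germination, follow with 15 μM DEX on day 11, and sample on day 14. Apart from yellow new leaves caused by DEX, the seedlings should look largely normal, whereas estradiol from germination onward would stunt them. Their healthy shape does not mean the markers have escaped suppression.

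3. Keep the protein and metabolite checks, and convert the qPCR data to y = Ct(reference) − Ct(marker). Average within groups to obtain y1 to y4.

4. Report y2 − y1 as the log2 effect of estradiol, and (y4 − y3) − (y2 − y1) as that of the construct. The subtraction assumes that estradiol itself shifts both lines equally on this scale.

5. Replace the t-test with a two-way ANOVA, and present the genotype × estradiol interaction and its confidence interval.

Should the fusion line fall clearly further than the parent, she should follow up with an empty-vector line to account for XVE activation before naming the 14-3-3 protein as the cause. Should they fall alike, she should attribute the drop to estradiol and report no evidence of a 14-3-3 effect.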